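Electrodes half a millimetre apart can make an intricate brain wave look fast, probably because opposing local delays average away. Conditions with more fine structure suffer more, so speed rankings can flip on one grid. My note from this reading: identical processing can still reward whatever was least well resolved.

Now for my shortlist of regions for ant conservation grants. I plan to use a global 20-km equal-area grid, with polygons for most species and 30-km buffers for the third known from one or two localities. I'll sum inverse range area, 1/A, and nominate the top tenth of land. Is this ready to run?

My formula is also uniform, while my knowledge of the cases isn't, so missing detail could raise the score. A barely collected ant corresponds to the unresolved wave, and rarity to speed. One buffer usually understates a range and piles weight on the collecting site. I'd be sending grants wherever collectors had stopped.

I have no finer recording to consult, so I must damp the weights, on a scale far beyond the buffers. I'll start with 1/(A + c), where c = 60,000 km², about twenty buffer areas. That value was picked by eye, so I'll compare constants from zero to 120,000 and keep the smallest at which isolated specks largely fade while small, well-documented centers remain.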